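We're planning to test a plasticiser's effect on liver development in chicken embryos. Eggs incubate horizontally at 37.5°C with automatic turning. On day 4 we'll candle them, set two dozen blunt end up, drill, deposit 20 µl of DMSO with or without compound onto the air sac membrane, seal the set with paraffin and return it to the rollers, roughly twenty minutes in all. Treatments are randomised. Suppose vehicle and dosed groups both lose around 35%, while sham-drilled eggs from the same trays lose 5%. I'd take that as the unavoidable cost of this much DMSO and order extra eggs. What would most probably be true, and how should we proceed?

Similar losses in vehicle and dosed eggs suggest that the plasticiser is not the main killer. The low sham mortality argues against drilling, cooling, poor eggs or incubator faults, provided the shams share the same handling. Contaminated solvent is possible, but neat DMSO is a poor medium for microbes. The loss therefore follows the liquid, which does not yet show that this amount is inevitably lethal.

Twenty microlitres spread through an egg of about 50 ml is only around 0.04 percent. What matters more is the concentration where it lands. At day 4 the yolk still rotates freely, carrying the embryo and its vessels to the highest point. Standing the egg blunt end up brings them directly beneath the air sac, and neat DMSO is then placed on the thin membrane above them. It crosses quickly, and the eggs stay in that position while the rest of the set is dosed and sealed. Shams stand upright just as long, but with no solvent overhead, so they cannot separate the effect of dose from the effect of position.

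Most probably, much of the 35 percent reflects avoidable local exposure of the embryo to concentrated DMSO. This is a fairly strong expectation, though some solvent toxicity may remain. Accepting the loss would also leave the liver study based on selected, possibly injured survivors.

Before ordering extra eggs, change the handling so that each egg is dosed, sealed and laid horizontal immediately, letting the embryo float away from the air sac. Test this with vehicle alone against the present batch routine, with shams alongside, and candle over the next two days. If mortality falls towards the sham level, adopt it for all groups. Only if it stays high should the DMSO volume be reduced.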